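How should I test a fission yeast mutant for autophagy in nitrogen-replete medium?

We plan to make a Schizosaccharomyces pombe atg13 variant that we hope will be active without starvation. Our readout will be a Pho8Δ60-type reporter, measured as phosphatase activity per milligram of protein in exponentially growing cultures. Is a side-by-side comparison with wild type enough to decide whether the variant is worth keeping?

It is enough if the variant is reproducibly higher. A marginal or absent difference is a poor reason to drop it. In fed, dividing budding yeast, plasmid-borne Atg13-44A gives only a slight signal despite being active. Hydroxyurea (HU) arrest makes the signal strong, with wild type remaining at baseline. Whether this carries over to S. pombe is unsettled, so treat the budding yeast conditions as a starting point.

1. Grow variant and wild type to log phase in the same medium, with both alleles on plasmids or both integrated.
2. Dilute to OD600 0.3 and divide each culture among three flasks.
3. To the first, add one volume of fresh 2 M HU per nine volumes of culture, giving 200 mM. Fission yeast normally arrests at much lower doses, so check division and viability in a pilot and reduce the dose to suit.
4. Leave the second untreated, and wash the third into nitrogen-free medium as a positive control.
5. Assay all flasks at four hours. Record OD, and count cells too, since arrested fission yeast keep elongating.

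The comparison that matters most is treated variant against treated wild type. If only the variant rises, confirm that the signal depends on the bulk autophagy machinery. In budding yeast it should need Atg17 but not Atg19, and you will need deletions suited to your species. If wild type rises as well, the test is confounded. If neither responds despite slowed growth and a good starvation signal, report no detectable induction under those conditions.

Arrest probably helps by reducing dilution of the activated enzyme, but the drug could also provoke autophagy in a sensitized strain. The treated reading therefore does not measure untreated flux, and a claim of induction without HU needs evidence from untreated cells. Keep a marginal variant until you have run the arrested comparison.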